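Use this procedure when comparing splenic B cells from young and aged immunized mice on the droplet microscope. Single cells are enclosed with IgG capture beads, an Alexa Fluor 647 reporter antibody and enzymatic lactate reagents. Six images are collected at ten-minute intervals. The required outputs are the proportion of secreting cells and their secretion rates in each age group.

The customary approach is to calibrate without cells and convert bead-to-droplet ratios directly into IgG. It misses the reporter destruction that live B cells can cause alongside lactate reagents, which could masquerade as an age effect.

1. Load each preparation with and without lactate reagents, including the most activated sample, because the loss requires cells and reagents together.
2. Follow whole-droplet reporter intensity, because ratios can conceal fading. Consult adjacent empty droplets to distinguish photobleaching.
3. Score percentage loss as 100 × (starting intensity − lowest later intensity) / starting intensity, so that droplets of different brightness are comparable.
4. Set the limit at the median plus three standard deviations of occupied droplets without lactate reagents, since these show normal variation. Review droplets above it for imaging errors.
5. Enter their IgG as unmeasurable and state their proportion by age, because lost dye does not mean absent antibody.
6. Check the retained cells' secretion against the parallel control, as exclusion favors weak lactate producers. Where many fail, base the age comparison on the controls.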